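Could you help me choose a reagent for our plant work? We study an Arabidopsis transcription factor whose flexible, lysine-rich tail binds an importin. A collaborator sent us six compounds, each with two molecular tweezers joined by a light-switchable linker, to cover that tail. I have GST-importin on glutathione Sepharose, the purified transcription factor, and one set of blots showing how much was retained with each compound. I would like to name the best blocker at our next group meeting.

A quick ranking from those blots could reward a compound simply for staying off the resin. Such tweezers can adsorb to glutathione Sepharose, which may deplete them or tether prey to the beads, making real inhibitors look inactive.

Incubate bait-free beads with your transcription factor and each compound. Lasting yellow colour or extra retained protein invalidates that pull-down, but the compound remains a candidate.

Make your choice by fluorescence anisotropy. Order a Cy5-labelled tail peptide and titrate importin into 50 nM of it in PBS to obtain KD. Repeat after preincubating fresh peptide with each compound at 20 µM, if soluble, keeping both concentrations constant throughout. Importin goes in last because tweezers may fail to displace a tight complex. Standardise the timing, and test each light-switched isomer separately.

Fit a quadratic binding curve and divide each apparent KD by the uninhibited value. Choose the largest reproducible ratio, calling unresolved candidates tied. Check for aggregation and run a free-dye control. Support comes from just one protein pair, so confirm with full-length protein wherever the bead control passes.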